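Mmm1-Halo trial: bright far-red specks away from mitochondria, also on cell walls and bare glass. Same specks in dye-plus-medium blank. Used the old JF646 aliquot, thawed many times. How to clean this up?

Those specks are almost certainly dye aggregates, since they appear without cells. The old aliquot is the main suspect, because DMSO absorbs water with repeated opening and the ligand can then precipitate. Replace it with fresh JF646 HaloTag ligand dissolved in anhydrous DMSO at 200 µM to 1 mM. Freeze single-use aliquots dry and dark at −20 °C, and let them warm before opening.

For labelling, dilute into warm, filtered synthetic medium while vortexing. Spin that solution at top speed in a microfuge for 10 minutes and use only the upper portion, which is also the best rescue if old stock is all you have. Spinning is safer than filtering, since membranes can bind the dye. Start around 500 nM for 30 minutes, with DMSO at or below 0.5%, and titrate down if the signal allows. Wash three times, changing to a clean tube, and allow 10 to 15 minutes in dye-free medium. Only then put the cells on the coverslip, so the glass never sees the labelling solution.

Before using cells, compare medium alone, old dye and fresh dye on your usual glass at identical settings. If only the old dye gives specks, you're done. If medium alone does, filter it and clean the glass. If both dyes do, lower the concentration and compare coated with uncoated glass, since concanavalin A precipitates can trap dye. Freshly spun coating solution helps with that.

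On the next run, label a strain without Halo alongside. It should be nearly blank, while Mmm1-Halo should give a handful of puncta per cell, mostly along the mitochondria. If the background is clean but those puncta are faint, yeast drug pumps are probably exporting the ligand. Deleting PDR5 usually helps more than adding dye, though you should recheck mitochondrial morphology afterwards. JFX650 is another good far-red ligand to try, and Mdm34-mNeonGreen avoids labelling altogether if you can spare the green channel. Even with clean dye, tagged Mmm1 can form puncta away from mitochondria in some cells. These lack its ERMES partners, so leave them out of contact counts or tag Mdm12 or Mdm34 instead.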